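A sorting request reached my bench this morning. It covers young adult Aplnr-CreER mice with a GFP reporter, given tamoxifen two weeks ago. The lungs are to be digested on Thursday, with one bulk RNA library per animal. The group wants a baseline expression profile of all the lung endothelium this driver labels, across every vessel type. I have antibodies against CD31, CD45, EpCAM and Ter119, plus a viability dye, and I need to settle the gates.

The usual approach is to collect every CD31⁺ GFP⁺ cell, and its flaw appears when someone reads the result as pure general capillary (gCap) endothelium. Something like 4% of the labeled cells in tissue belong to arteries and veins. Imaging could undercount the smallest branches, and the share after sorting is unknown. Labeled venules even carry Gpihbp1, so their transcripts are easily credited to capillaries.

This request, though, is for everything the driver labels in the endothelium. A GFP⁺ vein cell is part of the target, so it cannot be carryover. Adding CD157 exclusion or a Kit-high gate would throw away cells the group has asked for.

I'll go ahead with the ordinary panel. I will gate singlets, keep live cells, drop anything positive for CD45, EpCAM or Ter119, and collect the whole CD31⁺ GFP⁺ population, using the same settings for each mouse. The sample sheet will read "Aplnr-lineage lung endothelium, gCap-enriched." If some Gja5 or Slc6a2 turns up in the libraries, it belongs in this baseline.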